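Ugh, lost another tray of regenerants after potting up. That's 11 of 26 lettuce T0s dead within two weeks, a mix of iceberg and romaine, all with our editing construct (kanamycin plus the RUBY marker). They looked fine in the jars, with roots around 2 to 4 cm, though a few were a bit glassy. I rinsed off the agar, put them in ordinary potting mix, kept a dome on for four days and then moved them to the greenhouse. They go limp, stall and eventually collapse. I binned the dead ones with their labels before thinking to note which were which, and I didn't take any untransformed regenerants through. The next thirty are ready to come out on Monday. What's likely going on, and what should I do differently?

Most likely they're drying out. Jar-grown leaves control water loss poorly, especially glassy ones, and four days is a short weaning. Root rot comes next, so unpot a limp plant: white roots suggest water loss, while brown, mushy roots or crown suggest rot. Heavy RUBY expression, as from the lettuce ubiquitin promoter, might also kill some, perhaps especially the icebergs, which would show as deaths concentrated among the darkest.

1. Loosen the jar lids two or three days before potting.
2. Hold glassy plantlets back on fresh, hormone-free half-strength MS with 0.8 to 1% agar in vented jars until they make normal leaves.
3. Rinse gently and pot into clean seedling mix with a third perlite, crowns above the surface. Keep it just moist to discourage rot.
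4. Dome for a week at about 20 °C in gentle light, then vent progressively over another week. Step back if they wilt.
5. Move them to the greenhouse once new leaves appear, shaded for the first few days.
6. Record line, cultivar, redness and glassiness, and keep dead plants' labels.

I'd pot fifteen on Monday and hold the rest on fresh medium for two weeks as insurance. If rot appears, change the mix, water less and vent sooner. If mainly dark reds die, slower weaning may not save them, so favour paler lines, which can still carry your edit. Even vigorous dark reds can set little seed, probably through poor pollen, so sow staggered wild type to pollinate any you keep from their first flowers.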